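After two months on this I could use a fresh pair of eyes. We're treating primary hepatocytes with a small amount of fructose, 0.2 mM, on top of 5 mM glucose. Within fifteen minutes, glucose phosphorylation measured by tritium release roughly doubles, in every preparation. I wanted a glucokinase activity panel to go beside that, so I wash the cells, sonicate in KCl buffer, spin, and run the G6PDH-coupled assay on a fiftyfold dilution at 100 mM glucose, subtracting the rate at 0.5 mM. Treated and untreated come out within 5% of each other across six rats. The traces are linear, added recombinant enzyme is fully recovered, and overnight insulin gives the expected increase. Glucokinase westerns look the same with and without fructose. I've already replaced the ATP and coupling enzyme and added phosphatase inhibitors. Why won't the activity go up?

Your assay is almost certainly right: fructose activates glucokinase by a mechanism that extraction erases. Fructose 1-phosphate releases it from its nuclear regulatory protein, GKRP, without changing the total amount. Washing and dilution remove the metabolite, while dilution and 100 mM glucose relieve GKRP inhibition in both groups. You therefore measure total enzyme, which insulin raises through expression.

For the panel, measure the free fraction instead:

1. Use digitonin release. After the fifteen minutes, permeabilise with roughly 0.04 to 0.05 mg/mL digitonin for six to eight minutes in buffered 300 mM sucrose with 5 mM MgCl2 and 2 mM DTT. Avoid KCl, since high salt releases bound enzyme. Assay released and retained fractions as usual, expecting a higher percentage released with fructose. Titrate the digitonin first, checking that LDH release matches between groups.
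2. Immunostain for glucokinase and quantify the nuclear to cytoplasmic ratio, which should fall. This is the quickest confirmation if your antibody works on fixed cells, and a good fallback if digitonin proves variable.

Include 25 mM glucose or a glucokinase activator as a positive control, and fix or permeabilise promptly, because translocation reverses during washing.

Keep your six-rat result in the figure. Unchanged total activity and protein alongside doubled flux is exactly what this mechanism predicts.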